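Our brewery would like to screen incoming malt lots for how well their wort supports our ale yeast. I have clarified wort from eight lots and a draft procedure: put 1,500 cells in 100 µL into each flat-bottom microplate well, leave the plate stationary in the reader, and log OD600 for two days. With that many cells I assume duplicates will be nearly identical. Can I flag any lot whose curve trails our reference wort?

Change the pitching density before you flag anything. With so few cells, settled yeast grow as scattered spots. A curve may then trail simply because the spots lie outside the small area that the instrument reads. Nearly equal cell counts do not prevent this, and you could reject good malt.

1. Measure an actively growing starter in a cuvette, and dilute it into wort to a final OD600 near 0.01, so that the yeast can carpet the floor.
2. Fill wells to 200 µL, since your smaller volume encourages mounding.
3. Keep the shaker off and read every 15–30 minutes.
4. First try this in reference wort alongside threefold lower and higher densities, using four or more wells apiece. The suggested density is only a starting point, especially for an ale strain that flocculates.
5. Look underneath the next day. Spots call for more cells, while mounds call for more liquid or fewer reads.

Screen the lots at the lowest density that produces an unbroken layer and matching replicate curves.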